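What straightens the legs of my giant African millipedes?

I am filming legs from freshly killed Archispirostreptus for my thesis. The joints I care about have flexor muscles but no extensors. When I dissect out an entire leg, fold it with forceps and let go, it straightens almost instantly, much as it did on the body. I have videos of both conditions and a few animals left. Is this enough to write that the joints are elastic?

Retest without the coxa, and then with a single joint open at both ends, before calling anything elastic. Detachment removes only the trunk's pressure. A strongly narrowed coxa, the basal segment, can hold hemolymph in without any clot or clamp. Folding the leg then pressurizes that fluid, which reopens the joints when you let go.

Use fresh, relaxed specimens in buffered saline. Ethyl acetate vapor leaves muscles flaccid, whereas ethanol fixation shortens them. Inspect the coxal opening, then film comparable bends at each stage.

1. Test the attached leg with and without raised trunk pressure.
2. Detach it with the coxa intact. Bend it repeatedly and note the order, since progressive slowing may indicate leakage.
3. Remove the coxa and bend again. Abrupt slowing points to pressure inside the leg.
4. Cut through the segments on either side of one joint at mid-length, leaving the ends open. Fast extension now supports elasticity.
5. If that joint extends, cut its ventral membrane while sparing the dorsal hinge. Loss of extension implicates the membrane as the spring.

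Steps 3 and 4 matter most. If fluid is responsible, expect a fraction of a second to become several seconds, and the isolated joint to stay bent. You could then write that extension is probably driven mainly by hemolymph pressure generated within the leg during flexion. For now, report passive extension independent of trunk pressure, with local pressure as the likely explanation.

Test each species separately, since a stone centipede's leg can look just as quick while relying on its joint membrane. The evidence behind these interpretations is sparse and qualitative, and time ratios do not give shares of force. Cutting also damages tissue, so confirmation requires joint torque measurements across angles at controlled pressures. Living animals may additionally use trunk pressure or press their leg tips against the ground.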